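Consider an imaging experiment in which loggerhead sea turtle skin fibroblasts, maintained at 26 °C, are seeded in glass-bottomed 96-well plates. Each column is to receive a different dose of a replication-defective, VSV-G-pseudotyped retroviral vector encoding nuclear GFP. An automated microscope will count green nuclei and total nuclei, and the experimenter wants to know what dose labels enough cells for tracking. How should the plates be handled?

The fraction of green nuclei depends on the temperature during infection as well as on the dose. Loggerhead skin fibroblasts transduce poorly with this type of vector at 26 °C, whereas infection at 37 °C reaches roughly a third of them. A dose series left in the usual incubator can therefore make a sound vector appear weak, however accurately the microscope counts. The mechanism has not been established.

Treat infection and growth as separate steps, each with its own temperature. Working at biosafety level 2, add the vector and hold the plates at 37 °C for 12–20 hours. Then replace the medium, return them to 26 °C, and allow GFP to accumulate before imaging. These cells need no preliminary temperature comparison.

Leave some wells without vector, and prepare matching vector-free wells on a plate that is never warmed. Their subsequent growth shows how well the cells recover from the heat. Since surviving one warm night does not imply tolerance of permanent warmth, limit 37 °C to the infection and do all the tracking at 26 °C.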